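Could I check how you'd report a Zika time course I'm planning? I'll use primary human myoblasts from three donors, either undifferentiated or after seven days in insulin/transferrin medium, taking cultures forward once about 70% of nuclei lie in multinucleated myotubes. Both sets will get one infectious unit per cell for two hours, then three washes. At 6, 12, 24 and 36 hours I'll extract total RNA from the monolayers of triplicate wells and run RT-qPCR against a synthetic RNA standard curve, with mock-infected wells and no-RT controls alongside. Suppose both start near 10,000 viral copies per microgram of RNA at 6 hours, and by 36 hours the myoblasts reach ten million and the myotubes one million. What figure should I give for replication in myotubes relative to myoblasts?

I wouldn't give a figure for myotubes from this design. You could report that differentiated cultures held 10% as much viral RNA per microgram at 36 hours, rising 100-fold against 1,000-fold in myoblasts.

What stops me going further is the 30% of nuclei still in unfused cells, whose RNA ends up in the same tube. If those cells supply roughly 30% of the RNA and behave like your myoblasts, they alone would give about three million copies per microgram. That's more than your whole signal. They may be quiescent and less permissive, but even at a third of the myoblast level they would explain everything. So the myotubes could be replicating virus modestly or not at all, and the mock and no-RT controls can't separate those possibilities.

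I'd add parallel wells stained for Zika envelope or double-stranded RNA, together with myosin heavy chain and a nuclear dye, and score infection separately in myotubes and mononuclear cells. If the myotubes stain, separate the two populations by brief trypsinisation, check purity and run qPCR on each.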